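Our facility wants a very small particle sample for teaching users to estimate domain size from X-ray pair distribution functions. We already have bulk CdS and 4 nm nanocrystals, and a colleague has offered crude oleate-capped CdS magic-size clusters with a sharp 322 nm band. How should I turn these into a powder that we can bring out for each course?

Ordinarily you would precipitate and dry them, but purifying oleate clusters can create quantum dots, inflating the very size you teach users to estimate. Ask for a fresh synthesis using cadmium phenylacetate. Control temperature during drying, storage and measurement too, because the powder can become the 311 nm isomer at 15 °C and revert at 50 °C. Outcomes vary between labs, so compare absorption before and after purification and around each course. A shift to 311 nm indicates isomer switching, while new longer-wavelength absorption suggests dots.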